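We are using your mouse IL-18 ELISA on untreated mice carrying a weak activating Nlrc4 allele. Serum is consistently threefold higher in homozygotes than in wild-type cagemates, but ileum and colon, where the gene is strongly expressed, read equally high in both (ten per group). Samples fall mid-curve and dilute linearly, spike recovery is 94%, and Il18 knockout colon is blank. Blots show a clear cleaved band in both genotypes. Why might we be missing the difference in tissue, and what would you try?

Most likely, commensals induce enough gut IL-18 in both genotypes to mask your weak allele, even between cagemates. Stored pro-IL-18 may also swamp the difference while mature cytokine leaves the tissue. Your controls show that the assay works, but not which form it measures. I would try these in order:

- Measure release from washed, equal-sized explants over 2 to 6 hours, normalizing to weight and checking LDH for damage.
- Repeat the blot with tissue lysed straight into hot SDS, alongside knockout tissue. Gut proteases can cleave IL-18 during extraction, making the genotypes look alike.
- Screen for Tritrichomonas by cecal wet mount or PCR and, if positive, compare mice free of it.
- If wild-type cleavage persists, test masking by comparing both genotypes germ-free and normally housed. Wild-type background should nearly disappear, while mutant IL-18 can persist unless your allele needs microbial ligands. Look for a wider genotype gap and a stronger cleaved band in whole mutant tissue. Rederivation takes months, but antibiotics deplete incompletely.

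If the gut still matches, bone marrow chimeras can test whether the extra serum IL-18 comes from hematopoietic cells.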